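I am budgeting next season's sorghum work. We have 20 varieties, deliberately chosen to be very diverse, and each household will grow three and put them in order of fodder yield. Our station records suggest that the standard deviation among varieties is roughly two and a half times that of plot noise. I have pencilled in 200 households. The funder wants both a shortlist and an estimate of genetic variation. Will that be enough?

Your budget gives 200 × 3 / 20 = 30 replicates per variety. That should serve the shortlist, but it generally suffices for genetic standard deviation (SD) only below twice the residual SD. At your ratio, you may need more than 100 replicates, meaning upwards of 670 households.

The reason lies in the analysis. Outstanding and hopeless varieties are rarely ranked out of place, so their distances from the rest are barely known. Weighting by precision then all but discards them, and the remaining spread looks too narrow.

The replication guides rest on single-environment simulations, so test your budget as follows.

1. Draw normal variety effects with SDs of 2, 2.5 and 3, and add plot errors with SD one.
2. Convert each household's values to ranks, trying 30, 100 and 150 replicates.
3. Fit a Thurstonian model, then fit random variety effects to its means by REML, weighted by inverse quasi-variances.
4. Repeat many times, recording bias and failed fits.

Choose the smallest design with tolerable bias. If it is unaffordable, promise only the shortlist, since no general correction factor is available.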